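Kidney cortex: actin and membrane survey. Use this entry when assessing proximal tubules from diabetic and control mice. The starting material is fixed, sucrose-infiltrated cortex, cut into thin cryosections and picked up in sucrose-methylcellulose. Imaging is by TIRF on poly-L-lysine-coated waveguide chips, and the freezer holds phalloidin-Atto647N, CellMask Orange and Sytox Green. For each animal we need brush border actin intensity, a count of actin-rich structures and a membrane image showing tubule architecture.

Above all, keep phalloidin and CellMask apart. Applying both to one section saves a chip but leaves dense bright spots of actin label on the waveguide. Excitation is strongest at that surface, so the spots can inflate counts and intensities. Phalloidin-Atto565 is affected too.

1. Collect adjacent sections on two separate chips, so that the stains never share liquid.
2. Wash in PBS at 37 °C three times, for 10 minutes each, because pickup residue hides binding sites. Adjust this step first if staining varies. Some preparations work with 20 minutes at 0 °C.
3. Give one chip phalloidin at about 1:100 and the other CellMask at 1:2,000, each in PBS for 15 minutes at room temperature. Remove free dye with two 5-minute washes.
4. Stain both with Sytox Green at 1:500 for 10 minutes, wash twice and mount. The nuclei provide landmarks for matching tubules.
5. Illuminate the membrane chip through the waveguide until the background outside the tissue plateaus, then record. CellMask binds the chip itself, as do DiI and DiO. The tissue signal left after bleaching generally holds for over five minutes.
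6. Before measuring actin, confirm that it follows the brush borders and that the neighboring bare waveguide has no spots.
7. Compare the paired images for tubule structure only, because different slices cannot establish fine colocalization.

In older co-stained images, exclude scattered dense spots and report them as probable co-staining artifacts. Anatomically sensible actin can still be interpreted, but take numbers from phalloidin-only sections where possible.

The evidence is thin, and neither the mechanism nor the size of the bias is known. To check locally, image phalloidin with and without CellMask under identical settings. Spots that persist without CellMask need another explanation. Blocking and reversing the staining order remain unproven.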